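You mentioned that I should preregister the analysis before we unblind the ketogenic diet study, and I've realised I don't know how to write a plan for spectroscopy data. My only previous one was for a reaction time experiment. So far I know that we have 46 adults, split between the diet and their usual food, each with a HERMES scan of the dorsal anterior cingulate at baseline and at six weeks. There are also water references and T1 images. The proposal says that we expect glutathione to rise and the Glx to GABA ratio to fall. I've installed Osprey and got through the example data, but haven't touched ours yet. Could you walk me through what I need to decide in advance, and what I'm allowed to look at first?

Fix your outcomes, processing, exclusions and statistics before seeing any group differences. You can inspect spectral quality first, provided a colleague hides group, visit and ketone results. Mask 2.2 ppm and 1.2 ppm too, where ketones could reveal the diet.

I'd make tissue-corrected, water-referenced glutathione primary and Glx/GABA+ (GABA plus macromolecules) exploratory, since HERMES Glx can rank people differently from short-TE PRESS. Predict each six-week value from group, baseline and linewidth, analysing people as randomised. Specify missing-data handling, with creatine referencing and adherent-only analyses as sensitivity checks.

Record the Osprey version, basis set and fit settings. Take Glx from the GABA difference spectrum, with the sum spectrum as a sensitivity check, because sum Glx tends to be noisier and can track linewidth. This varies between labs, so check each one's coefficient of variation and correlation with linewidth while blinded. Set exclusions, such as creatine linewidth above 0.1 ppm or obvious subtraction artefacts, using the MRSinMRS checklist as a guide.

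Trial the pipeline on a few coded scans, then register on OSF, stating what you've seen.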